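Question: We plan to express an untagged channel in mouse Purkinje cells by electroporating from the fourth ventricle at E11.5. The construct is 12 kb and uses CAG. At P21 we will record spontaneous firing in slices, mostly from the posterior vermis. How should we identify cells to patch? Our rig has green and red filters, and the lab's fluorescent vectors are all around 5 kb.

Best answer: With any of those vectors, you would be counting on unequal molecules to travel equally far. An electric field moves small DNA through a matrix more readily than large DNA. Embryonic tissue appears to be such a matrix, leaving its more distant cells with only the faster species.

In cortex, this probably explains why large plasmids favor late-born, superficial neurons while small ones also mark earlier, deeper ones. Purkinje cells form a monolayer, so their labels separate by territory instead. After E11.5 electroporation, cells with only the fast plasmid concentrate in the posterior vermis, whose progenitor zone is thicker. That is just where you intend to record. You could patch bright cells lacking the construct and decide that the channel does little.

For co-expression, match the plasmids' mobility. Extend the reporter to about 12 kb, run both preparations uncut to compare supercoiling, and keep the stocks cold. Use equal molarities, totaling no more than about 4 µg/µL. Before recording, electroporate a red and green pair of that length and count single-colored cells by territory within each animal. Look particularly at the posterior vermis, which should show no excess of either color alone.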